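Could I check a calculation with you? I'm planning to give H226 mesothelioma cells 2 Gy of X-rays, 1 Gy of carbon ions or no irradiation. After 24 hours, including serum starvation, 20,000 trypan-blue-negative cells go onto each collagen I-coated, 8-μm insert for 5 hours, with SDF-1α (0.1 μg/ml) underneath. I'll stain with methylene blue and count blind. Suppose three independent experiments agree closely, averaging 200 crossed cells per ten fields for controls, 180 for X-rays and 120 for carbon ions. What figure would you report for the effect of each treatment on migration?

I'd report that X-rays reduced migration by 10% and carbon ions by 40%, relative to unirradiated cells. That is 180/200, or 90% of control, and 120/200, or 60% of control.

My first thought is whether the carbon ions simply killed more cells, since they do more damage per gray and these doses needn't be equally lethal. But you count after the 24 hours and load 20,000 dye-excluding cells on every insert, so any cells already lost have dropped out of the comparison. What remains is cells that exclude trypan blue at loading but are dying during the assay. For that to explain the carbon result, roughly four in ten of the loaded cells, over and above any in the controls, would have to fail within that short window.

That isn't how a carcinoma-like adherent line usually responds to 1 or 2 Gy. A good fraction may eventually fail to form colonies, but they mostly do so after attempting one or more divisions over several days, and serum starvation tends to delay that further. At 24 to 29 hours, those cells are generally still intact and able to attach and crawl. Five hours is also too short for differences in proliferation to move the counts much. So I wouldn't correct these numbers for survival, and dividing by a clonogenic surviving fraction would actually distort them.

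For the write-up, express each treatment as a percentage of its own experiment's control, then give the mean and standard deviation with n = 3, since the fields are subsamples. The X-ray effect is small, and whether it is statistically distinguishable from zero depends on the actual spread. The carbon effect is substantial, and with close agreement between experiments you can describe it as a 40% reduction in migration towards SDF-1α after 1 Gy.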